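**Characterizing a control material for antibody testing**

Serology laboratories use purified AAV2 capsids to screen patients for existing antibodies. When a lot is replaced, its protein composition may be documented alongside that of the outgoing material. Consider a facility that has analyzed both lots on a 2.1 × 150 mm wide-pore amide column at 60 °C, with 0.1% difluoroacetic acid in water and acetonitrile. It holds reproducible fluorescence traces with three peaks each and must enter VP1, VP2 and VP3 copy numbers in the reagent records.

These entries call for new runs near 25 °C. In hydrophilic interaction chromatography, proteins are retained in a water-rich surface layer, and heating weakens that retention. For AAV2, the cost is poorer separation of VP1 from VP2. Integration at 60 °C can understate their ratio by a factor of about two and make the scarcer protein appear the more common. Neither peak count nor reproducibility exposes the fault.

1. **Cool the column.** Equilibrate at 25 °C and load in 85% acetonitrile. Begin with a 21-minute gradient from 64.5% to 58.5% at 0.1 mL/min, allowing for delayed elution.

2. **Assign the peaks.** VP3 precedes VP1, and VP2 comes last. A small feature between VP3 and VP1 probably represents modified VP3 and is integrated on its own.

3. **Verify the temperature.** Inject one lot at 25, 45 and 60 °C. Select on VP1/VP2 resolution, while confirming adequate recovery and low carryover. Overlap shows itself as a loss from one protein matched by a gain in the other.

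4. **Convert areas to copies.** With A as area and W as tryptophan count, copies equal 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ). The adjustment reduces AAV2's VP1:VP2 ratio by roughly 20%. It approximately corrects response and does nothing for poor separation.

5. **Obtain a second measurement.** Deconvoluted intact mass spectrometry distinguishes proteins even when they coelute. Add the extracted ion areas of all proteoforms of each protein, and scale the totals to 60.

6. **Record only what is resolved.** Where overlap persists and no independent check exists, enter VP1 and VP2 as a single quantity.

The evidence behind 25 °C is slender, and step 3 should be repeated for every new column or serotype. Mass spectrometric ratios also vary with column temperature, so neither detector certifies the true composition. The cool setting should not be carried over to reversed-phase methods, and confirming a lot's serotype by mass alone can still be done more quickly at 60 °C.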